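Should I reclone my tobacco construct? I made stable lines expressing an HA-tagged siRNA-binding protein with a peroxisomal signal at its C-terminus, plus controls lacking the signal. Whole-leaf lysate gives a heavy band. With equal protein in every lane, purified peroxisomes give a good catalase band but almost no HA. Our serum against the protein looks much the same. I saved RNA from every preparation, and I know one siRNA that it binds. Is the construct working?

Calling this failed import could cost you a working line. HA fusions can bring RNA into peroxisomes efficiently and still be scarcely visible there with either antibody, since protein abundance also reflects survival and retention. Probe your saved RNA for that siRNA. If replicates show it in peroxisomes only when the signal is present, keep the construct, after confirming that both lysates contain it and catalase recovery matches. Then run a loading series, giving the fusion blot more material than the catalase blot. The limited evidence comes from Arabidopsis, so let those controls decide for tobacco.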